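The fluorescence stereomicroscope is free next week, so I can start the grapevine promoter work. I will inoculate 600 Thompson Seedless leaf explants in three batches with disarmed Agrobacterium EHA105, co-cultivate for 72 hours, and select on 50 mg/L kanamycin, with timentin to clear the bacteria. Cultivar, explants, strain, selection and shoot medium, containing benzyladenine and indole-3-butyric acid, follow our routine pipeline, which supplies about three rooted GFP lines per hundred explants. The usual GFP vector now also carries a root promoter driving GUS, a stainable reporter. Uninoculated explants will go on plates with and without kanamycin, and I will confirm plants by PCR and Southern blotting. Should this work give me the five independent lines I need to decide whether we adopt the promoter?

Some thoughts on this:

At three rooted GFP lines per hundred explants, 600 explants should give us about eighteen lines. Grapevine is often hard to regenerate, but our figure comes from the same cultivar, tissue, strain and media, and already includes losses through rooting. A longer T-DNA might lower recovery or sometimes arrive truncated. Even if that halved the usable yield to nine, Poisson sampling would give about a 95% chance of at least five. Batch variation trims that somewhat, although three batches protect us against one bad inoculation.

During months of selection, transformed cells can shelter untransformed neighbors, producing escapes or chimeric shoots, and one event can proliferate into several shoots that look like separate lines. However, our historical yield already counts only rooted, fluorescent plants, and the uninoculated plates will show whether selection and regeneration are working. GFP reveals patchy tissue, while Southern junction patterns distinguish siblings from independent insertions, so we are unlikely to overcount.

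Agrobacterium can also linger despite timentin and give a misleading PCR product or stain. Residual plasmid would not produce line-specific genomic junction bands, though, so the planned blot separates real integration from carryover. Scattered bacteria would also be unlikely to reproduce one anatomical staining pattern across independent plants.

The promoter itself may respond to benzyladenine and auxin while shoots develop. That would matter if it drove something that disturbed growth, because we would select against the lines expressing it best. GUS is essentially harmless, and neither kanamycin resistance nor GFP screening depends on the root promoter, so early activity should not affect recovery. We will be judging rooted plants, well past shoot induction, and comparing independent lines lets us separate a consistent pattern from the effects of individual insertion sites.

We can expect this work to deliver the five independent lines, very probably with several to spare, although rooted and confirmed plants will take months. Let's start next week as planned.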